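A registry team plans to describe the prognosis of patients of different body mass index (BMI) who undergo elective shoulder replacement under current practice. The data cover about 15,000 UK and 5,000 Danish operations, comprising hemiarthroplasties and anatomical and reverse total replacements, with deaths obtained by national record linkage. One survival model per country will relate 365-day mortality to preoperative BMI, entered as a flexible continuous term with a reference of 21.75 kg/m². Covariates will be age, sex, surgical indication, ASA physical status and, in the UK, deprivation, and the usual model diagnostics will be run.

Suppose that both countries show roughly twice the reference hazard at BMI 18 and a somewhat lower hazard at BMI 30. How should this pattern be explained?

The models pool three operations, so one might ask whether thin patients simply receive a riskier one. That would require both a large difference in mortality between procedures and a strong link between procedure and BMI, after allowing for age, indication and ASA status, which already capture much of the choice. As a rough illustration, if one operation carried 1.5 times the hazard and its share rose from 30% to 50% in thin patients, their hazard would rise by only about 9%, far short of a doubling. Moreover, the aim is prognosis under current practice, and the operation a patient tends to receive is part of that prognosis. Pooling is appropriate.

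The likelier explanation lies in what BMI indicates in older surgical patients. A BMI of 18 often accompanies frailty, muscle loss, smoking or chronic disease, which ASA grades capture only coarsely. Patients at BMI 30 tend to have more nutritional reserve and have been judged fit for elective surgery, while the reference group includes some who have lost weight through illness. Agreement between two countries makes chance less likely.

The pattern should therefore be reported as a prognostic association. Among otherwise similar patients, those at BMI 18 have about twice the one-year mortality hazard of those at 21.75, and those at 30 fare somewhat better. Low BMI marks a vulnerable patient, although this does not show that gaining weight would improve survival.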